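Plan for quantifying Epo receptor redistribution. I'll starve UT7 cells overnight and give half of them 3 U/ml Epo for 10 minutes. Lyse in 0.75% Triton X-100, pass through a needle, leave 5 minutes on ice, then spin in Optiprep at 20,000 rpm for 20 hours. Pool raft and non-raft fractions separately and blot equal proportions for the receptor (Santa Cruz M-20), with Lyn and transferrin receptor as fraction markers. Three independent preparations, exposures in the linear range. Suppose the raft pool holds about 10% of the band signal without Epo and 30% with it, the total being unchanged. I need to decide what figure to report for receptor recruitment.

During overnight starvation, a UT7 cell quiets its signaling and accumulates surface receptor, although much of the receptor remains in internal membranes. Both halves share that history. Within ten minutes of Epo addition, surface receptors are occupied and phosphorylated, and some begin to internalize. Selective degradation of non-raft receptor could raise the raft percentage without recruitment, but tripling it would require losing two thirds of the total. The unchanged total excludes that explanation.

At lysis, the receptor meets cold Triton, then spends 20 hours floating or remaining with soluble material. Trafficking has stopped, but detergent can reorganize lipids and strip weakly associated proteins. The final percentage therefore measures detergent resistance and need not equal raft occupancy in the living cell. A general extraction difference large enough to triple flotation should also shift transferrin receptor or Lyn. If those markers stay put, the change is selective.

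The receptor must finally be recognized on the blot. Polyclonal Epo receptor antibodies can bind unrelated proteins, so the quantified band should be the receptor species at roughly 60–70 kDa, ideally identified against receptor-negative or knockdown cells. UT7 cells express the receptor comparatively abundantly, however, and an unrelated protein is unlikely to move in response to ten minutes of Epo. A constant contaminant in the soluble pool would lower both percentages while preserving their ratio, whereas one in the raft pool would understate the rise. Neither would create it.

The figure to report is an increase from about 10% to 30% of receptor band signal in the detergent-resistant raft fraction, which is threefold, or 20 percentage points, with the spread across the three preparations. Equal proportions were loaded, so no correction for protein content is needed. These percentages refer to total recovered cellular receptor signal, including the internal pool.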